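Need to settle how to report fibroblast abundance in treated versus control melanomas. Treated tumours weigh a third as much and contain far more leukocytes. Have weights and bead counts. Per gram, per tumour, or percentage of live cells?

Use fibroblasts per gram as the main measure, with fibroblasts per tumour and tumour weights alongside. Percentage of live cells would mislead here, because the extra leukocytes lower it even if the fibroblasts haven't changed.

Per gram tells you how densely populated the tissue is, while per tumour tells you whether the total population differs. With a threefold weight difference, you need both. The same total in a tumour a third the size gives three times the density, which fits stroma persisting while tumour cells are lost. Unchanged density means a third as many fibroblasts, in proportion to tumour size. A fall in both is your best evidence for depletion. If your claim is specifically about total expansion or loss, lead with per tumour.

Calculate cells in the tube as fibroblast events divided by bead events, multiplied by beads added. Divide by the fraction of the digest stained, then by the mass digested, for cells per gram. Multiply by whole tumour weight for the total. If you digested only a piece, this assumes it was representative, so note any substantial necrosis.

Plot individual mice on a log axis and compare log-transformed counts, for example with Welch's t-test, reporting fold changes with confidence intervals. It is also worth plotting density against weight by group, since small tumours may differ in stromal content regardless of treatment. If the weights don't overlap, size-matched controls in the next experiment would separate those effects.

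For a compositional measure, put percentage of live CD45-negative cells in the supplement. That removes leukocyte dilution, although it still rises when melanoma cells die.

Label the counts as recovered cells, since fibroblasts extract incompletely and treatment can change how well tissue digests. If the conclusion is central to the paper, confirm it with PDGFR-alpha or your usual fibroblast marker on sections.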